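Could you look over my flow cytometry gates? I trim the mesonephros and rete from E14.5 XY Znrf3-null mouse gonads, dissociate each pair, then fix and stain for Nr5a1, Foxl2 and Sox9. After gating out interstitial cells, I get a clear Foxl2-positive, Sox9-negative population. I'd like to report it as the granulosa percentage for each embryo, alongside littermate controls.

Add Pax8 before you name that gate. These mutants accumulate supporting-like cells (SLCs) that turn on Foxl2, and trimming is unlikely to remove them all, because Pax8 expression extends into the ovarian poles.

Use the discarded mesonephros to confirm staining, but place the Pax8 boundary at the edge of negative-control background. Foxl2-rich SLCs are the dimmest for Pax8, so gating out only bright events would keep the very cells that inflate your count.

Split your population into Pax8-negative candidate granulosa cells and Pax8-positive possible SLCs. List Foxl2/Sox9 events lacking Pax8 as mixed. For each embryo, give 100 × candidates / gonadal somatic events beside the same percentage for all Foxl2-positive, Sox9-negative events.

The truth need not lie between these figures, because other cells express Pax8, and dim SLCs or precursors can fall in the candidate gate. No known marker separates them cleanly, and this panel is unvalidated. Call the percentage provisional until you have clustered single-cell transcriptomes from individual gonads with XX and XY controls matched for stage and strain.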